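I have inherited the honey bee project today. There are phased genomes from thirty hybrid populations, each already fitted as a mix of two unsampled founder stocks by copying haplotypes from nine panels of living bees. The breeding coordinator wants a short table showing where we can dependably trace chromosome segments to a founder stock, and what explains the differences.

My instinct is to sort by Fst between founders, but that may tell me almost nothing. The model only sees founders through living donors, and a panel equidistant from both offers no contrast. I need Rst. Calling a panel's Fst to the two reconstructed founders A and B, I'll average (A − B)² / [0.5 × (A + B)] across all nine panels. That goes beside expected accuracy, and I'll question confident fits near the bottom. It's a loose indicator that may not transfer to bees, so I'll simulate hybrids and fit them without their parent stocks.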